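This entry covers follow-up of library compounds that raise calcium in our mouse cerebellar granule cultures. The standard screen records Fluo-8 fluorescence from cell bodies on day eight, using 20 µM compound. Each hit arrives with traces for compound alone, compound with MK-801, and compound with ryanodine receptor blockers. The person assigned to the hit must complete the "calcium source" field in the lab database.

1. Measure uptake before entering "stores only." Somata can ignore MK-801 and fall silent under store blockade despite substantial NMDA receptor influx. Apply ⁴⁵Ca with compound for ten minutes, wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count.

2. Include vehicle and several concentrations, because somatic sensitivity varies with dose. Test each unblocked, with 0.5 µM MK-801 (checked against glutamate), with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments.

3. Image somata, neurites, and all cellular area using fixed masks that each detect NMDA responses. The missed influx is probably in neurites, but that is an inference, so imaging cannot replace uptake.

4. Read background-subtracted (F − F₀)/F₀, where F₀ is baseline, near one and five minutes, because block can show late.

5. Compute fractional block as 1 − (compound with blocker − blocker alone)/(compound − vehicle), since blockers alter resting uptake. Keep the two assays separate.

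6. Enter "NMDA receptors involved" if MK-801 blocks evoked uptake. With only negative somatic traces, mark their role "unresolved."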